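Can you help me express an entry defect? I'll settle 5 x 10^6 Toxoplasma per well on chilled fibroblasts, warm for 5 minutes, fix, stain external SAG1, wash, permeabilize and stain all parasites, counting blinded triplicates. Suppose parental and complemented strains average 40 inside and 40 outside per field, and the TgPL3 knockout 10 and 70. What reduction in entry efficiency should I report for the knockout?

Entry efficiency in this assay is the fraction of cell-associated parasites that are inside. For the parental and complemented strains it is 40 out of 80, or 50%, and for the knockout it is 10 out of 80, or 12.5%.

Differential staining of this kind is well established for Toxoplasma tachyzoites on fibroblasts. It relies on external parasites displaying SAG1, on the host membrane excluding antibody until permeabilization, and on comparable retention of parasites through the washes. SAG1 is abundant, and ordinary mild formaldehyde fixation preserves the necessary barrier. Any leakiness should affect all strains alike, since they share the same host cells and processing.

Retention deserves a closer look, because unattached parasites wash away and an attachment defect can lower the number found inside. To explain a fourfold fall that way, roughly four times fewer knockout parasites would have to attach, leaving about 10 inside and 10 outside. Instead, every strain retains 80 per field from the same input, and the 30 missing from inside appear outside. An attachment difference would need a coincidental compensating change to give those totals. The counts fit parasites that attach normally but fail to enter, and restoration by complementation ties the defect to TgPL3.

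The figure to report is a 75% reduction in entry efficiency during the 5-minute pulse, calculated as 1 − (12.5/50). This is a fall from 50% to 12.5% internalized, or fourfold, with no change in total cell-associated parasites.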